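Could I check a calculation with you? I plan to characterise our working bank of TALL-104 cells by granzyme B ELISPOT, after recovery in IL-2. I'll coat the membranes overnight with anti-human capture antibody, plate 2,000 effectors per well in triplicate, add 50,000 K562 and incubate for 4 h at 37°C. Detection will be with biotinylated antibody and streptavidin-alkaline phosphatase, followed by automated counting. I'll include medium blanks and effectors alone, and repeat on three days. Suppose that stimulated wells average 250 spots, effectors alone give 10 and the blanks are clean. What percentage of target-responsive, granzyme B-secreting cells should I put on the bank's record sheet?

Put down 12%. Taking the 10 spontaneous spots from 250 leaves 240 target-dependent spots, and 240 out of 2,000 plated effectors is 0.12.

That assumes each spot comes from one TALL-104 cell, so I do pause over the K562, which outnumber them 25 to one and have no well of their own. Could they be contributing? About one in 200 would have to secrete granzyme B to account for your signal. But K562 is an erythroleukaemia line without a cytotoxic granule programme, and it is a standard target in this assay because it gives essentially no granzyme B spots. Even when killed, it has no meaningful store to spill. So I'm comfortable assigning the spots to the effectors.

The clean blanks rule out reagent background, and 250 spots is a countable density. I'd word the entry as "12% target-responsive, granzyme B-secreting cells by ELISPOT (K562, effector-to-target ratio 1:25, 4 h, after IL-2 recovery, background subtracted)", with the SD across your three days alongside.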